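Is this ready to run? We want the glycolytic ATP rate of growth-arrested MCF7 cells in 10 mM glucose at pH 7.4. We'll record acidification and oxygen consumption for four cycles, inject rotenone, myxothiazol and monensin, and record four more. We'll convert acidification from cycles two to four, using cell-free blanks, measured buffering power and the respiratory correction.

You are assigning a signal that responds to any acid to a single pathway, which overstates that pathway whenever something else contributes. Dye measured in bulk on virus-like particles, for example, can belong almost entirely to vesicles purified with them. Your drugs bring this to mind because, after that mixture, even sugar-free MCF7 cells can show about a sixth of the glucose rate.

However, that floor belongs to readings taken after the drugs, and cycles two to four precede your injection. Basal rates in non-growing cells on glucose are just what the standard calculation suits.

Run it as written. Subtract the blank, divide by buffering power, remove 0.95 times mitochondrial oxygen consumption, convert at one ATP per proton, add about 0.33 ATP per mitochondrial O₂ for glycolysis whose pyruvate is oxidised, and normalise to protein.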